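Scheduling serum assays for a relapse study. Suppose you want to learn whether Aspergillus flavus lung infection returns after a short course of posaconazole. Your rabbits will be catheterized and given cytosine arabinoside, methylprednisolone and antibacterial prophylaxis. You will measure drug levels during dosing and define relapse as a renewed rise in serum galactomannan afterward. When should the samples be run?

The usual practice is to presume negative baselines and run everything last, which reveals unusable animals too late. Some rabbits on this regimen have an index over 3 before inoculation and hold it throughout, so neither clearance nor relapse can be read. Up to about a third may be affected, though that figure rests on limited observation.

Test at delivery and again after preparation, reading both results before inoculation. Disqualify values over 3 and repeat weaker positives. Screened reserves are worth trying for rabbits positive from delivery, although their benefit is unconfirmed. If positivity follows preparation, test drugs and fluids and review feed before preparing replacements. For animals already inoculated, discard the affected galactomannan series and keep the posaconazole levels.

Why would an uninfected rabbit test positive? The cause is unknown. The reading is probably false, and could arrive with the animal or come from antibiotics, catheter fluids or feed galactomannan crossing the gut.

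Enroll only confirmed negatives, and batch their later samples as usual.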